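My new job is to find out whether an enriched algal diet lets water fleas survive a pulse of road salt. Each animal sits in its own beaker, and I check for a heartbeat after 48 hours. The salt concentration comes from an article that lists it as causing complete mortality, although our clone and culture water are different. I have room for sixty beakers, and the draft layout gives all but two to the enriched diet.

Above all, I need enough normally fed animals for the comparison to work even if many of them live. With just two, both would die a quarter of the time at 50% survival, and I could end up praising a useless diet.

The number per group is roughly 16p(1 − p)/d² + 2/d, with p the average survival and d the gap, for 80% power at two-sided 5% significance. Supposing 40% on normal food and 80% on enriched food, I get 29. I will therefore randomize thirty to each, accepting that a smaller benefit may escape me.

Could the article justify fewer? If its n comparable animals all died, the one-sided 95% ceiling on survival is 1 − 0.05^(1/n), or 45% for five. Our clone and water add further doubt, and a little extra salt would not remove it. Only untreated runs here can show our baseline.

I will compare the concurrent groups by Fisher's exact test and grade swimming impairment in both, on a scale fixed before I start.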